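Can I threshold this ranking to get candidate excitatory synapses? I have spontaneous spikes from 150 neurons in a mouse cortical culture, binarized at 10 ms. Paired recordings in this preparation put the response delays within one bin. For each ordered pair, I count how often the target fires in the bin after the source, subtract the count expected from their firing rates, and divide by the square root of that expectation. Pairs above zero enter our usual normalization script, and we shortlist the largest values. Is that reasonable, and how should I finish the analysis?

Keep your ranking and calibrate its cutoff on simulated networks with known wiring and firing like your culture's. Your score suits the question.

Rankings need an extra filter when they use mutual information or transfer entropy. Those measures also reward a spike that predicts silence, so anticorrelated, mostly unconnected pairs can crowd the top and must be separated by correlation sign. Your observed-minus-expected count already carries that sign. Anticorrelated pairs fall below zero and never enter your script, so another filter would change nothing.

Real synapses can also score negatively when delays reach about two bins or more. That would call for scanning lags in roughly 1 ms bins and using each cross-correlation peak, but your delays fit within a bin.

You can therefore finish in the usual way, skipping anything your script already does.

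1. Raise the positive scores to the power that makes their distribution least skewed.
2. For each pair, multiply the source's mean outgoing score by the target's mean incoming score, leaving that pair out. Regress the scores on this product and take the residuals. This discounts cells that score highly with everyone.
3. Multiply the standard deviation of the source's outgoing residuals by that of the target's incoming residuals to get v. Divide the pair's residual by sqrt(max(v, median v)).
4. Run the same analysis on your simulations, comparing bin widths and cutoffs at a fixed precision, such as 80%. Measure recovery against synapses whose target fired at least once in the source's bin or the next.
5. Apply the chosen settings to the culture.

The evidence for these normalizations is limited to simple model networks, so check that each improves your simulated yield. Treat the final list as candidates for direct testing, and do not expect it to include inhibitory synapses or ones that stayed unused.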